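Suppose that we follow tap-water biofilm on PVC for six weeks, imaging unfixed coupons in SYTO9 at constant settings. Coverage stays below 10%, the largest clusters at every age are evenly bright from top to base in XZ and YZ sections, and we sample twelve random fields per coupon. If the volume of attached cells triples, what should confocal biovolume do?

Staining whole clusters raises the question of access, since a reagent misses whatever it cannot get to. That is probably why lysozyme applied to intact bacteria can leave scraps of wall that contaminate a purification. Even sparse, shallow pipe biofilms can have unstained cores, probably from poor dye entry, and then biovolume can stall while cells multiply.

That error requires dark interiors. Your cross-sections are bright throughout, including the biggest and oldest clusters, where it would be worst. Interior cells are therefore contributing to the measurement.

Expect biovolume to roughly triple, within sampling error. Multiply foreground voxels by voxel volume, divide by imaged area, and read the trend as usual.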